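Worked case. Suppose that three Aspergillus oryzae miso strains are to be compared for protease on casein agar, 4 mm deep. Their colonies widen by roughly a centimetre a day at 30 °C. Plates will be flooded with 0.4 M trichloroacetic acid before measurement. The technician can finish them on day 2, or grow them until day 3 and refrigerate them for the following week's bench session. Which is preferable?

Faint contrast often troubles casein plates, but the acid deals with this by precipitating undigested protein.

Notice instead that one incubation drives two processes, of which one creates the signal and the other obscures it. Shortening such an incubation cuts both, so there may be no good moment to read.

Here protease clears the agar while mycelium overruns the clearing. Day 2 offers smaller colonies but also less enzyme, and a useful strain could be scored as nearly inactive. Flooding then ends the assay for good.

The second schedule is better, because A. oryzae virtually ceases to grow in the cold while proteolysis carries on. Grow about 1,000 conidia per spot for three days at 30 °C, mark the edges, and keep all plates at 4 °C for seven days without letting them dry. Flood only on day 10, and measure how far the clearing extends beyond each colony.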